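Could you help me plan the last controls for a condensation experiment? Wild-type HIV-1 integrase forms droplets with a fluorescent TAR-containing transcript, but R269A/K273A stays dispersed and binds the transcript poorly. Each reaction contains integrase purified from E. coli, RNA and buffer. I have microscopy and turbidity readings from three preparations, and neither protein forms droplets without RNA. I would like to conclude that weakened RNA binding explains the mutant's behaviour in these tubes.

The integrase C-terminal residues that bind RNA also bind the host protein INI1/SMARCB1, and R269A/K273A weakens both interactions similarly. In cells or virions, you would need to test both partners, and this mutant could not assign a defect to RNA alone. Your reactions, however, contain only bacterially expressed integrase, RNA and buffer, so there is no INI1 interaction to lose.

Go ahead with the usual controls. Match protein and salt concentrations, check folding by circular dichroism, and compare oligomerisation by size exclusion. If those agree, your conclusion about the droplets is reasonable.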